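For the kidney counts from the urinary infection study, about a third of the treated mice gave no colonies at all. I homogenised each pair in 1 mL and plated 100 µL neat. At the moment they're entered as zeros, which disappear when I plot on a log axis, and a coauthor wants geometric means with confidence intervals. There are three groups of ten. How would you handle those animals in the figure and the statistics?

Keep them all in, as values below the detection limit. One colony from 100 µL of a 1 mL homogenate makes that limit 10 CFU per kidney pair, or slightly more if the tissue added appreciable volume.

For the figure, show every mouse on the log axis, draw a dotted line at 10, and put the negatives on it as open symbols. Write the number of culture-negative mice above each group, and use medians for the bars, since these are unaffected while fewer than half are negative.

For the statistics, I would do the following:

- Compare groups by Kruskal-Wallis followed by Dunn's test for your planned comparisons, with the negatives tied at the lowest rank. Enter them as 5 for this so that they rank below a mouse with one colony.
- Get your coauthor's geometric means from a censored (Tobit) regression on log10 CFU, with the negatives left-censored at 1. In R, survreg does this with a Gaussian distribution and Surv(type = "left"). Back-transform to obtain geometric means and fold differences with 95% confidence intervals, which will probably be wide.
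- Report the proportion culture-negative, using Fisher's exact test if you compare them, though ten per group gives little power.

The Tobit model assumes one roughly log-normal population per group. If the mice split into negatives and heavily infected animals, or most of a group is negative, report the proportion positive and the geometric mean among positives, labelled as such.

A simpler alternative is to substitute 5 CFU, calculate ordinary geometric means, and check that the conclusion holds with 1 and 10. State the substitution, because it affects both means and intervals.

Your legend could read, "Open symbols indicate no colonies recovered (detection limit 10 CFU per kidney pair)." Avoid calling those kidneys sterile. Next time, plating the remaining homogenate across several plates would bring the limit close to 1 CFU.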